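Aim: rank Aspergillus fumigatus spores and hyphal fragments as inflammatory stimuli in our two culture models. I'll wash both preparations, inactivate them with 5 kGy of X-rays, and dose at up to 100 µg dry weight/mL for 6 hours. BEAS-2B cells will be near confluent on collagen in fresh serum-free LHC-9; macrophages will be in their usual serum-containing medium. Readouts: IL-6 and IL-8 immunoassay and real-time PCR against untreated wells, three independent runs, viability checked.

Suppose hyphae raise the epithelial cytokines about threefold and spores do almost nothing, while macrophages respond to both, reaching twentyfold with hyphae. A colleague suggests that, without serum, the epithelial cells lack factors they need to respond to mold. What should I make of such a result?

Your colleague's idea has a real basis, since serum supplies complement, other opsonins and soluble CD14, which can assist microbial recognition. However, LHC-9 is designed for these cells, airway epithelium normally sees little serum, and a threefold response to hyphae shows that sensing and cytokine production work. To reverse your ranking, serum would have to lift spores from almost nothing to above hyphae. That is unlikely, because resting spores hide their stimulatory wall glucans beneath a hydrophobin coat, whereas hyphae expose them. Serum might contribute to the gap between the models, but macrophages have much more Dectin-1 and phagocytic capacity, which readily explains their stronger response. Adding serum also pushes BEAS-2B towards squamous differentiation, so it would introduce its own difference.

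The other consideration is that inactivated spores cannot swell and uncover their glucans, as live ones begin to do within about six hours. This could matter for predicting infection, but it does not distort a comparison of the inactivated materials.

I would take the result at face value: per unit dry weight at six hours, hyphal fragments are the stronger stimulus in both models, while resting spores activate macrophages but barely affect BEAS-2B cells. The macrophages are more responsive under their culture conditions, although twentyfold versus threefold is not an exact measure of intrinsic sensitivity, since baselines and media differ. Report the concentrations alongside the fold changes. You do not need a serum experiment to support this ranking.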